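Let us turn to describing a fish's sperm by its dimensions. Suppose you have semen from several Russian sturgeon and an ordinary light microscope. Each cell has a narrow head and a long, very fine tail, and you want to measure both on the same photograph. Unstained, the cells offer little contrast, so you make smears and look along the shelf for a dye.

Your choice can change the size you report. Diff-Quik swells these heads even after fixation, and eosin alone swells them too. Shorten the exposure and you can hardly see the tail. When timing merely exchanges one fault for another, change the stain. Choose Spermac: fix for 5 minutes, dry at 37 °C for 15, then stain for 1 minute each in A, B and C, rinsing each off with tap water. Head and tail both appear, near their electron microscopy sizes. The evidence is slim, so examine your first slides for rounded heads.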